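Sizing RNA fragments is meant to reveal what a drug does to cultured cells. Unnoticed Mycoplasma infection can turn the usual smear into sharp bands, by an unknown mechanism, suggesting precise cutting by the cells themselves.

Wheat lines lacking chromosome ends are used to locate markers. A line can invisibly retain a fragment from near the tip, so markers on it are mapped too far inward. In both cases, something resident in the stock passes for a finding.

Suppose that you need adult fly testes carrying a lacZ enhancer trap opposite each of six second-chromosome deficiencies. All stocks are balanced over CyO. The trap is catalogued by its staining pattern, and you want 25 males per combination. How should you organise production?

The trap is another stock trusted beyond what has been checked. If it disrupts an essential gene that a deficiency removes, the wanted males will vanish, mimicking an interaction between separate genes. Unlike an infection, this cannot be cured.

For your trap that is only a possibility. It is established for 109-30-Gal4, which sits in *sickie* and acts as a mutant chromosome: opposite the lethal sick^NP0608, it gives about zero adults instead of one third.

1. Identify the host gene, by splinkerette PCR if necessary.
2. Pilot each cross. No straight wings among 100 adults puts their frequency below about 3%.
3. Scale up only surviving combinations, and choose another marker for the rest.
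4. Give controls the same trap.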